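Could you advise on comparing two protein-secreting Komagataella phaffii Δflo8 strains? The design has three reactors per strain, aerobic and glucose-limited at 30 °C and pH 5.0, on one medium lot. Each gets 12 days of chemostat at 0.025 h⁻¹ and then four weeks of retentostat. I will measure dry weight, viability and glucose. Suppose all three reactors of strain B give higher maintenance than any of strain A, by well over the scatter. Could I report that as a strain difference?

Yes, you could. The thing I would look for before trusting such a comparison is unequal time in the starting chemostat. In a protein-secreting Δflo8 strain of this yeast, glucose-limited at your dilution rate, stretching that phase from 12 to 18 days nearly doubles later maintenance and reduces viability and biomass yield. If one strain waits longer than the other, its history can therefore look like a property of the strain.

All six of your reactors switch after 12 days. Unequal chemostat time cannot explain a gap between them. You also avoid the problem of matching everything at a long hold, since 12 days, or 7.2 volume changes, is a timing that works for that strain at your temperature and pH.

Carry out the ordinary analysis:

1. For each reactor, multiply dry weight by the viable fraction at every sampling time to obtain viable biomass.
2. Calculate glucose consumption from the feed rate, feed concentration and residual glucose.
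3. Fit maintenance from the accumulation of viable biomass, using the same model for both strains. The usual relation is q = μ/Ymax + m, where q is specific glucose uptake, μ is specific growth rate, Ymax is maximum biomass yield and m is maintenance. Account for cell death and sample withdrawal in the same way throughout.
4. Treat each reactor as one replicate. Repeated samples from a vessel improve its fit, but you still have three independent estimates per strain.
5. Report the individual estimates, the two means and the difference with its confidence interval. Show the viability curves alongside them.
6. State the culture conditions, including the 12-day chemostat, in your methods.

You need no additional runs to examine waiting time. If the values separate as you describe, report that strain B has the higher maintenance requirement under these conditions.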